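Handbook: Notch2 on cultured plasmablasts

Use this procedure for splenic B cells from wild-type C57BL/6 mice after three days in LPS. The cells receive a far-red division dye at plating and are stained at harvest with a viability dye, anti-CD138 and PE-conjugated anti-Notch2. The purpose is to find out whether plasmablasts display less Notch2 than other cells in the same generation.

Dimness can mislead when a histone-fused reporter is used to infer past signaling in differentiating B cells. Here the fluorescence comes from antibody added at harvest, so the standard comparison applies.

1. Gate live singlets, because dead cells and doublets distort staining.
2. Select CD138-positive and CD138-negative cells within each dye peak to match generations.
3. Subtract each population's PE fluorescence-minus-one median, because backgrounds differ.
4. Compare corrected medians within each mouse to control for animal variation. Read lower PE as less surface Notch2.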